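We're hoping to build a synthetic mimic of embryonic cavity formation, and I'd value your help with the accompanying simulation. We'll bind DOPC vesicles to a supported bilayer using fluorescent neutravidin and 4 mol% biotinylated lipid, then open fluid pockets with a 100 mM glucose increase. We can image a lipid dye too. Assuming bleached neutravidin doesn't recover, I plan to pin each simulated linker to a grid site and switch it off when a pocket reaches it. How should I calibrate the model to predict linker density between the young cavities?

Change the linker rule before calibrating anything. In these contacts, opening pockets move linkers sideways even when photobleaching makes them look pinned. Your rule would discard linkers that really accumulate between the cavities, so it would predict too low a density there. Have each advancing pocket transfer its linkers to the remaining contact, keeping their number constant.

Then test that rule on your own vesicles:

1. Acquire lipid and neutravidin movies from before the glucose increase through the first opening of pockets.
2. Confirm that pockets in the lipid images coincide with dark neutravidin holes.
3. Add up the neutravidin signal across the adhered area, after background subtraction, and adjust it for bleaching measured in an unshocked chamber.
4. If the total decreases or the pockets contain neutravidin, explore bond breakage or anchor pull-out before fitting.

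This behaviour has not been established for cadherins or living junctions, so present the rule as a description of your vesicles. Use the early frames with empty pockets and a stable total to fit the model, with linker number conserved.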